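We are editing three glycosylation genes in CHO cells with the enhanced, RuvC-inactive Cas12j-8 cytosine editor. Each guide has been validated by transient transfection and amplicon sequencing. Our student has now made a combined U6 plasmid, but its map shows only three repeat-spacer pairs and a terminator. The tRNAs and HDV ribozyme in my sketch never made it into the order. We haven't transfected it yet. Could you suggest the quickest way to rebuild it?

Writing this plasmid off would discard the very design you should test first. The expectation that it cannot work comes from purified Cas12j, which needs RuvC to cut arrays into guides. That requirement is a poor predictor of cellular editing. In HEK293T cells, enhanced dead Cas12j-8 editors get roughly single-guide performance from three spacers separated by repeats alone, and the trailing ribozyme does not seem essential.

The mechanism is unresolved and the evidence is slim, so CHO needs its own check. Set up replicate wells for the student's plasmid, each validated guide, and an equal blend of the three guide plasmids. Fix both editor DNA and total guide DNA across wells. Score the same cytosine at each locus in every condition.

Should the student's plasmid equal the blend within replicate scatter, use it. Should both fall below the individual guides, look at guide dose or competition for editor. Rebuild only if the combined plasmid alone is weak. In that case, explore spacer order, a final repeat or HDV before internal tRNAs, treating each as an experiment.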